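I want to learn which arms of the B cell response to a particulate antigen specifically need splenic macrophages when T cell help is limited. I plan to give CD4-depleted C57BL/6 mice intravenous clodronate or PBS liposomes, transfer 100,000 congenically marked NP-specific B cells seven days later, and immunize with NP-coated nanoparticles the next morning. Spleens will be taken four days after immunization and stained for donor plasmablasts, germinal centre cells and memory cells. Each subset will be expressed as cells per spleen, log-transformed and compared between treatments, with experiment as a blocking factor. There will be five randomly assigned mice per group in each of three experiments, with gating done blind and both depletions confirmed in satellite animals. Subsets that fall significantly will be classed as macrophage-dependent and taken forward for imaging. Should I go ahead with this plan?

Clodronate will kill more than my intended targets. It hits some dendritic cells, though these should be recovering by day eight and matter less with little T cell help. It also removes the phagocytes that clear antibody-coated CD4 cells, which could leave unequal help between groups, but my satellites should reveal that. PBS liposomes can briefly occupy macrophages, an effect that should fade within a week. Losing Kupffer cells may leave more nanoparticles circulating, so I must remember that my treatment reaches beyond the spleen.

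More worrying is that removing marginal zone macrophages disturbs the region through which transferred B cells enter the white pulp. Fewer donor cells might settle before any antigen arrives. I am unsure how large that effect would be, but it would lower every subset together, as would a general reduction in early activation. If the donor population shrinks fourfold with its fates unchanged, my rule could label all three arms macrophage-dependent without any having a specific requirement.

The CD4 depletion could then make that shared fall look selective. By limiting help, it will probably leave germinal centre cells sparse and variable at day four. Abundant plasmablasts could fall significantly while germinal centre cells miss significance with the same proportional loss. Randomization, blocking and blind gating cannot prevent this, because I never actually compare one arm with another. This is the risk I am surest of, and it could send me to image the wrong population.

I will go ahead with the schedule but change the classification rule. I will test the treatment-by-subset interaction on log counts, with mouse as a random effect, and call an arm preferentially dependent only if it falls further than the others, leaving barely detectable subsets unresolved. I will also transfer donor cells into the satellites of both groups and count them, unimmunized, the next morning, so that poor seeding is not mistaken for a failed response.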